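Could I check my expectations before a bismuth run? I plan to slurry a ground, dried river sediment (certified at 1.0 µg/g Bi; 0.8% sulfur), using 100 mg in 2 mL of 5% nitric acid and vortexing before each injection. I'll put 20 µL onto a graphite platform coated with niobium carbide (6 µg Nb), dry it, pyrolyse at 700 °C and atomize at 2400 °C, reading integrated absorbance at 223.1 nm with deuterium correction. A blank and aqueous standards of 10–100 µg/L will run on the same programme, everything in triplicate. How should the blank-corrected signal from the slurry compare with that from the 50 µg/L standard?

The slurry is 50 mg/mL at 1.0 µg/g, so it contains 50 µg/L bismuth. Each injection delivers 1 ng, the same as your standard. Equal peak areas would follow if bismuth atomized equally efficiently from both.

But that injection also carries 1 mg of sediment, including 8 µg of sulfur, and I wonder whether that is enough to interfere. It comes to 0.25 µmol of sulfur against about 5 pmol of bismuth, roughly a 50,000-fold excess, and the standards have none. Pyrolysis at 700 °C will remove some, but calcium, magnesium and alkali sulfates largely survive it. They then decompose as the furnace heats, around the time bismuth vaporizes. The released gases can carry bismuth out early, and sulfur species can tie some up as molecules that don't give the atomic signal.

Would the setup protect you? The platform and integration compensate well for changes in atomization rate, but they can't recover bismuth that leaves without being atomized. Deuterium correction and blank subtraction can't either. The carbide helps retain bismuth during pyrolysis, but I wouldn't count on it to handle this much sulfur, which is about four times the niobium in moles.

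The size of the effect depends on the sulfur's form, so I would compare the 50 µg/L standard with and without about 400 mg/L sulfur as sulfate, and spike the slurry too. Barium nitrate is worth trying as an additional modifier, because it binds sulfate in a more refractory form. Add it to standards and blanks as well, and check recovery against the certified value. Use standard additions if the slopes still differ.

As planned, I expect the slurry to give a lower signal than the 50 µg/L standard, so aqueous calibration will probably put the sediment below 1.0 µg/g even if the triplicates agree well.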